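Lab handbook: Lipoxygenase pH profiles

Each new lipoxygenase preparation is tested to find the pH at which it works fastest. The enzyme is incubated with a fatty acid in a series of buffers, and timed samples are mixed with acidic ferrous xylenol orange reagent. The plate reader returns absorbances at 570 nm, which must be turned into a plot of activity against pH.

1. Choose buffers other than phosphate, because it binds iron.
2. Make fresh reagent containing 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water, since ferrous iron oxidizes on standing.
3. **Prepare hydroperoxide standards and a blank in every buffer at every pH, matching the reactions' buffer batch and concentration.** This step matters most. Despite the excess acid, equal hydroperoxide concentrations can give about twice the signal in Tris–HCl at pH 10 as at pH 8. A shared curve can therefore create a false optimum, which replicates will simply repeat.
4. Add 150 µL of reagent to 30 µL of standard, sample or no-enzyme control. Read after 15 minutes at room temperature so that development times match.
5. Fit each curve separately, staying below about 90 µM cumene hydroperoxide to preserve linearity.
6. Calculate concentration as (sample absorbance − control absorbance) / matching slope. Only converted rates are comparable.
7. Check a known concentration of your actual product in each buffer, because evidence for the buffer effect is limited to cumene hydroperoxide.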